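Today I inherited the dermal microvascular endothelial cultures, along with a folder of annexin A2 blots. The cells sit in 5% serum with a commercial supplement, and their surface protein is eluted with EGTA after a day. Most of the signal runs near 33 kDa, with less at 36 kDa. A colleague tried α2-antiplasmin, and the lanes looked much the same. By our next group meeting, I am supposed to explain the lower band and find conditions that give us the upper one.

That unchanged band does not clear plasmin. A chymotrypsin-like activity, likely from the serum, could be doing most of the cutting, with plasmin able to cut roughly five residues away. Their products would overlap on our gels. If I simply swap to chymostatin, I may only exchange one fragment for another, so the condition I most need is both inhibitors together.

I will leave half my wells unstripped and strip the rest for 20 minutes at 4°C with 10 mM EGTA in Hank's solution lacking calcium and magnesium. Plasmin's share should be easier to see as the stripped surface refills. Each half gets four versions of our normal medium: plain, 0.66 µM α2-antiplasmin, 30 µM chymostatin, and the two combined. Everything goes in at time zero, with the chymostatin added fresh because it does not last in water. The cells should tolerate 24 hours of this.

Then I will elute with EGTA and run a gel that properly opens up 30–36 kDa. I need a C-terminal antibody to see the clipped forms, and a lane of stripped-cell lysate to locate the uncut one. Intensity alone could fool me. If antiplasmin tightens a fuzzy band, or chymostatin nudges it upward and brings out something near 31 kDa, I will suspect that the other enzyme is still busy. I will call it solved only when the combined lane is nearly blank beneath 36 kDa.

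I also need to try our serum and supplement against a chromogenic chymotrypsin substrate, taking even a low reading seriously. And I must save the medium, since blocking plasmin can send more annexin A2 out on membranes. After clearing at 2,000×g for 5 minutes, I will collect those at 17,000×g for 30 minutes and blot them.

At the meeting I should say that this explanation comes from qualitative work in one line, with inferred cut sites and an unidentified enzyme whose source is unproven. A new serum lot will mean rerunning the panel.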